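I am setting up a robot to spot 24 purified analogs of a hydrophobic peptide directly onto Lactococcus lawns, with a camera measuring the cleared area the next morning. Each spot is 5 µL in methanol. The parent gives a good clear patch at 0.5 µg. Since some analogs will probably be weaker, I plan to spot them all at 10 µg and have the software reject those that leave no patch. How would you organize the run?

Give each analog a dilution series before allowing the software to reject it. A hydrophobic peptide's zone can be largest at a low dose and absent at ten times that dose. Limited solubility would suggest a plateau, but you cannot count on one, so 10 µg could hide good analogs.

1. Spot the parent at 0.005, 0.05, 0.5, 5 and 10 µg, always in 5 µL, with a methanol control. Record the concentrations too.
2. Add twofold steps on either side of its best dose. Space the spots for the largest patch, wherever it occurs.
3. Compare analogs near that optimum first, then run the full series before labeling any inactive.
4. Repeat blank heavy spots beside an active dilution of the same stock. Clearing from only the dilution rules out spoiled stock or an insensitive lawn.
5. Export every reading and the lowest, best and highest active doses. Disable saturating fits wherever the response falls.

The evidence is limited and comes from agar wells, so use the parent series to check how your spots behave.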